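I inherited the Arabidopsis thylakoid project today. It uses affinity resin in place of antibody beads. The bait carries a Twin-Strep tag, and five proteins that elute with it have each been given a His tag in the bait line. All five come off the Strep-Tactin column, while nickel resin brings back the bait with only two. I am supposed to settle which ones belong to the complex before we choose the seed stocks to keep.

I am tempted to keep two, but a real subunit can fail as a handle on resin just as on antibody beads. The three blanks decide nothing.

What I need is to see whether each protein travels with the intact complex. I will solubilize thylakoids gently, find conditions giving a sharp bait band on native PAGE, and blot for both tags. Wild-type membranes go on each blot, since an antibody can light up a large band of its own and make all five look assembled. Repeated co-migration plus specific capture in either direction earns a place.

What if one has no native band? Detergent could have removed it while leaving the remainder looking perfectly sharp. I will step the detergent down and probe for both proteins before I exclude it, demote it or move its tag. If it still only co-purifies, I will record association.

Results elsewhere are mixed, so I should confirm that our complex survives the gel and test whether doubtful bands disappear in a mutant lacking a known subunit.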